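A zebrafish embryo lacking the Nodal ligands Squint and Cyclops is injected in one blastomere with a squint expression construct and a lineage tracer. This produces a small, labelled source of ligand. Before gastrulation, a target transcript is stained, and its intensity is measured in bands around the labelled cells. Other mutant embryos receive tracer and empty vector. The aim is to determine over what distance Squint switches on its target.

Write staining at distance d as background + artefact(d) + response(d), where the artefact covers anything the construct does without signalling. Subtracting empty-vector embryos gives D(d) = artefact(d) + response(d), which can outreach the true response.

To isolate the artefact, inject identically into embryos lacking maternal and zygotic One-eyed pinhead, the essential Nodal co-receptor. Their background may differ, so subtract their own empty-vector siblings, giving C(d) = artefact(d).

Hence response(d) = D(d) − C(d), provided both mutants suffer similar artefacts. Estimate uncertainty across embryos, and report the last band in the unbroken run where D clearly exceeds C.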